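When you move a prostanoid receptor assay from intact cells to permeabilized cells or membranes, you might expect the EC50 to carry over. Instead, potency falls, even with an unamplified conformation sensor in matched buffer. At the EP4 sensor, PGE2 is about fivefold less potent after saponin permeabilization and about 25-fold less potent in freeze-thaw fragments. At EP4, EP2 and TP sensors, ten times the intact-cell EC50 gives only about half the maximal response after permeabilization.

At EP4, potency falls at least partly because affinity falls. PGE2 washes out about four times faster after permeabilization, and antagonist affinity drops roughly tenfold in fragments. Why affinity falls isn't established, but avoiding detergent, matching buffer ions or adding ATP and GTP does not prevent the loss.

The potency loss holds in HEK293-derived cells and is smaller at the IP receptor. Whether it extends to native tissue, purified receptors, radioligand binding, or EP1, EP3, FP and DP1 isn't established. The intact-cell EC50 still carries over to permeabilized cells for the non-prostanoid FFA3 and ETB sensors.

Results differ between labs, so check your own system. Start with intact and disrupted samples, matching buffer, albumin and instrument. Give each ten times the intact-cell EC50, then a saturating dose, and divide the first response by the second. The check is working if intact cells reach about 90% or more and extra agonist adds nothing beyond the saturating dose in either sample.

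In G protein activation assays, wild-type TP and DP2 lose about 30-fold in potency after permeabilization, whereas ETB and S1P3 gain potency. This readout is amplified, so the shift need not equal the change in affinity. Expect much smaller prostanoid signals and a DP2 baseline that already looks activated. For these assays, start by titrating GTP around 1 µM, subtracting the GTP-only response and confirming permeabilization with apyrase in separate wells without added GTP. The setup is working if agonist gives a response beyond GTP alone and none with apyrase. It will not restore prostanoid potency.

Let the check decide your concentration range. If both samples reach about 90% of maximum, keep your range. If the disrupted sample is nearly flat, as with the DP2 sensor in fragments, inspect the raw baselines first, because more ligand will not rescue an unresponsive sensor. If it responds but falls clearly short, first try planning for an EC50 10 to 30 times higher in membranes, or five to ten times higher for sensors in permeabilized cells. These estimates aren't established across receptors, so span 0.3 to 1,000 times the intact-cell EC50, fit a full curve and choose your working doses from that curve.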